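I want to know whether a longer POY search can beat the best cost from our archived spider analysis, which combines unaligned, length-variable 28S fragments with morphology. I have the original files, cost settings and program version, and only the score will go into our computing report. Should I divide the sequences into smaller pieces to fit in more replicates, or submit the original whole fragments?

Scores can differ between software releases, but you have the original version.

Your setup does let one kind of evidence be reshaped to accommodate another, which can make the two look more compatible than they are. With alignment and tree chosen together, ribosomal nucleotides may shift toward the morphological tree and mask conflict. That may well happen in your runs, and it would matter for a claim about spider relationships.

But you are asking only whether a defined optimization problem has a cheaper solution. Any shift that lowers the cost is a legitimate part of that solution, whatever its biological merit. Extra cuts would restrict the permitted alignments and so change the problem.

Submit the original whole fragments, with the same matrix and costs, extend the search, and compare the scores directly.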